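Have you considered how much a preparation can remove before you measure anything? Two proteins held together by opposite charges can part on a sizing column, because salt screens their attraction while the column dilutes and separates them. They then look like strangers.

Likewise, macrophages loosened from a dish by long, warm enzyme treatment stain less for the surface marker CD11b, probably because it gets cut. A cell can thus seem to have carried less than it did. In both cases, handling masquerades as biology. Now to your plan.

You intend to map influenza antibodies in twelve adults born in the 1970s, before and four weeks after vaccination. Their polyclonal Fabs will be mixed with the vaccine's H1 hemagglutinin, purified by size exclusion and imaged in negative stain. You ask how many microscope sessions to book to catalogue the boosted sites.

Your count also follows a step that fragile attachments may not survive. Here the vulnerable partners are antibodies recalled from earlier infections. Weak binding can activate a memory cell through many receptors together, but a lone Fab probably drops off during purification, shortening your catalogue.

Your remedy differs from gentler handling, because such Fabs can appear on an older strain resembling the one that primed them. The evidence is thin, so pilot three donors first. Map both bleeds separately on the vaccine antigen, a 1977–1986 H1 and one from around 1999. That makes eighteen datasets. Compare bleeds within each antigen, and book the remaining donors on the vaccine antigen plus whichever older ones add sites.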